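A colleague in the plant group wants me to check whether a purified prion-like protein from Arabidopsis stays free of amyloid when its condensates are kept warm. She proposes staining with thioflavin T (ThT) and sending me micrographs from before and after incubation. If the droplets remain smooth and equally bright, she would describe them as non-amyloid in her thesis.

Her negative verdict would rest entirely on droplet appearance. Purified TIA-1 with single-stranded DNA passes that very test while forming amyloid. Whether her protein behaves similarly is unknown, so I have to check.

I'll track whole-sample ThT from mixing against a protein-free blank, and compare fresh and incubated material by negative-stain electron microscopy. A clear rise plus new fibrils means amyloid, which I'll time by the half-maximum if the curve plateaus. Conflicting answers call for another assay. I'll ask her to leave "non-amyloid" out until those measurements are in.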